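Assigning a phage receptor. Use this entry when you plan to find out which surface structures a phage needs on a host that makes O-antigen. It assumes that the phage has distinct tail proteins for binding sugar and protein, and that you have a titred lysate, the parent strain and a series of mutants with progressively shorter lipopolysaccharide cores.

A core cut below the O-antigen attachment point loses O-antigen as well. In one Salmonella phage system, this exposes a protein that bypasses a normally essential sugar, so guard against that possibility elsewhere.

1. Where possible, delete a side branch, confirm O-antigen by silver stain, and complement. This tests the sugar in smooth cells.
2. Include a complete-core rough strain to isolate O-antigen loss.
3. Assay adsorption on sensitive mutants, because plaques can hide poor binding.
4. Knock out candidate proteins in the smooth parent, since rough cells may use different receptors.

Never exclude a sugar on truncation plaques alone.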